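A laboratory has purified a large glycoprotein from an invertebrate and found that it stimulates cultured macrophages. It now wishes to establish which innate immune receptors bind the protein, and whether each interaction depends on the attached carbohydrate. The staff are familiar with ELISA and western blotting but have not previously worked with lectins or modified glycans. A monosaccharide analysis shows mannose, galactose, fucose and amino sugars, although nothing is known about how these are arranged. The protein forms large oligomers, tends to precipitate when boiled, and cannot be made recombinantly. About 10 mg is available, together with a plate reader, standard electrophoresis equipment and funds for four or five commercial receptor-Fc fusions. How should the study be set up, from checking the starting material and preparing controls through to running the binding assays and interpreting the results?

I'd screen the receptors by ELISA, then test each hit by both sugar competition and glycan modification. First check purity by SDS-PAGE, heating at 60 to 70 °C, and measure endotoxin with a glucan-insensitive assay. LPS, lipopeptides or beta-glucan could explain the stimulation, so repeat that experiment after any cleanup.

Given the sugars, choose mannose receptor (a construct containing CTLD4-7), DC-SIGN, Dectin-2 and MGL, matching your macrophage species where possible, plus an Fc-only control. Use mannan as the positive control for the first three and a GalNAc conjugate for MGL.

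Oxidize 1 mg of protein with 10 mM sodium periodate in acetate, pH 5.5, for an hour in darkness. Quench with ethylene glycol, desalt, reduce with borohydride and dialyze. Mock-treat another milligram without periodate. Sugars lacking vicinal diols, such as 3-substituted galactose, survive, so check what remains on dot blots with biotinylated ConA and galactose- and GalNAc-binding lectins. Check solubility and gel pattern, since periodate can also damage protein. PNGase F offers independent evidence, but works poorly on folded oligomers and misses O-glycans and core alpha-1,3-fucosylated N-glycans. Try digesting after gentle dissociation, with a dissociated, undigested control.

Coat plates overnight at 5 to 10 µg/mL and block with 1% glycoprotein-free BSA, avoiding milk. Dilute and wash in Tris-buffered saline with 2 mM calcium chloride and 0.05% Tween, because these receptors need calcium. Titrate fusions from 0.01 to 10 µg/mL for two hours, then detect with anti-Fc HRP. Include uncoated wells, run three independent plates, and confirm equal coating with an antibody or in-well protein assay. Retest hits near half-maximal signal with 10 mM EDTA or 50 mM mannose (GalNAc for MGL).

Binding lost with periodate, EDTA and competing sugar is convincingly carbohydrate-dependent. Binding that persists or rises after periodate may be too. Weak MGL binding can rise while mannose receptor binding falls, possibly because resistant inner sugars become accessible. Check that EDTA and competing sugar suppress binding to the oxidized protein itself, and that Fc alone stays negative. Binding that survives periodate, EDTA and competing sugar suggests a protein contact or nonspecific sticking, so check saturation and competition by soluble protein. A negative counts only if that receptor's positive control worked. Finally, use blocking antibodies or knockout macrophages to establish which interactions actually drive stimulation.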